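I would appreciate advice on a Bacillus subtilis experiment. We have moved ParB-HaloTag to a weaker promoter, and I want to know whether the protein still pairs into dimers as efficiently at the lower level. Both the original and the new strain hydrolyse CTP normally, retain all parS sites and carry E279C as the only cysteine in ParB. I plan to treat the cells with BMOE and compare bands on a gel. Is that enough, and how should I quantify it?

A hasty comparison of raw dimer bands would mistake lower expression for poorer pairing. Divide by the total ParB in each lane and your plan is sound.

Cellular ParB cross-linking does mislead when an N-terminal gate reporter such as T22C is used to estimate chromosome association. With normal hydrolysis, much of the localized protein apparently has an open gate and gives almost no dimer. Your cysteine is at position 279, in the C-terminal dimerization domain, which stays paired whether the gate is open or closed. It reports the contact you are asking about, so proceed as usual.

1. Grow several independent cultures of each strain in the same medium to the same density. Include a cysteine-free ParB-HaloTag control to identify bands that do not depend on E279C.
2. Chill and wash equal amounts of cells in a buffer without thiols. Keep a portion of each untreated.
3. Add BMOE to 0.5 mM and leave the cells on ice for 15 minutes. Process both strains together so that the chemistry is comparable.
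4. Quench with a thiol, lyse the cells and label with fluorescent HaloTag ligand.
5. Run SDS-PAGE and scan within the detector's linear range. Load more of the weakly expressing sample if its bands are close to background.
6. Subtract local background, sum all dimer bands and divide by the total ParB signal, including monomer.
7. Compare that fraction between strains, using the variation among cultures to judge any difference.

Similar fractions would indicate that pairing is maintained at the lower expression level. A reproducibly smaller fraction would suggest less pairing, provided that both bands are comfortably measurable. Do not expect complete conversion even in the original strain, since BMOE does not capture every dimer. Report the result as relative C-terminal cross-linking, with the original strain as your reference.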